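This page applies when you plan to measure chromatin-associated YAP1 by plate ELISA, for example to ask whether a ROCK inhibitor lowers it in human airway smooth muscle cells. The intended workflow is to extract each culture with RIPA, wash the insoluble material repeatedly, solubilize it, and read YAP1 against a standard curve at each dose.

1. Crosslink before extracting. Give each rinsed 10 cm dish 6 mL of 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature. Cultured human skeletal muscle cells lose pellet YAP1 to RIPA, and DSP prevents this. Such loss could flatten your dose curve.
2. Include dishes without DSP, because washout and rescue are unproven in smooth muscle.
3. Add 180 µL of 1 M Tris pH 8.0 for 15 minutes to consume leftover reagent.
4. Extract, wash, sonicate, and digest with micrococcal nuclease and 2 mM CaCl₂ (30 minutes, 37°C) to free YAP1. Clarify at 20,000 × g for 30 minutes.
5. Blot both pilot fractions with DTT, since release is partial and crosslinking may hide ELISA epitopes.
6. Answer localization questions by routine fractionation. Its success differs from lab to lab, so confirm it by immunofluorescence.
7. Report "retained YAP1", since unbound molecules may be captured too. Once plate and blot agree, run the whole dose series crosslinked.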